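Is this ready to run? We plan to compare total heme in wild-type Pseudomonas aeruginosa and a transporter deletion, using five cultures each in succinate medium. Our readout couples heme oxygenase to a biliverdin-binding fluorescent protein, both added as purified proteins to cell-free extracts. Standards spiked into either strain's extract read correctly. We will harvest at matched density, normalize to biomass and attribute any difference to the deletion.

Yes, the readout is worth thinking through, since it destroys what it detects. Such a probe can shift a living cell's balance of supply and demand, and shift it unequally in two genotypes. When these bacteria carry the sensor on a plasmid, even uninduced, a mutant's heme surplus can appear as a deficit, possibly through leaky expression.

That requires the sensor to be present while the cells grow. Yours enters after they have been broken open, so it cannot influence how much heme they accumulated. Consuming heme in the tube is simply the assay working, and your spiked standards cover that step. Run the five cultures per strain as planned, and report the ratio of mutant to wild-type heme with its confidence interval.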